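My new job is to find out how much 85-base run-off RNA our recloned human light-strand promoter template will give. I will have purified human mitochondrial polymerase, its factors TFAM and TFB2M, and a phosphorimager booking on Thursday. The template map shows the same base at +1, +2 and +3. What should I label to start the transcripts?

My instinct is to avoid the repeat, but that backfires with these proteins at this promoter when one nucleotide is supplied. A dinucleotide slips or dead-ends, and a +2 to +4 trimer primes badly, while the +1 to +3 trimer primes efficiently. I shouldn't assume the same gap with all four nucleotides, but I only need one dependable primer. I'll use 10 µM of the +1 to +3 trimer, labeled with 5′ phosphorus-32, and supply all four. I'll keep free primer on the gel and multiply the run-off's fraction of lane counts by 10 µM.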